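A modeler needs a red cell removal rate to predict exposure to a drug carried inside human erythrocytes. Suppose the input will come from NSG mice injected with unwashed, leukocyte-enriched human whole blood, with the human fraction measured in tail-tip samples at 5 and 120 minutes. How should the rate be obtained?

Let F(t) be the measured fraction. Pure exponential removal gives F(t) = F(b) × exp[−k(t − b)] for baseline time b, so k = ln[F(b)/F(t)]/(t − b).

With this blood, however, F can rise for 2–4 hours, for unsettled reasons. Then k comes out negative and cannot represent removal.

Leukoreduced packed cells decline without rebound, making them a workable substitute. The ratio still omits everything lost before b, and loss is already under way by 5 minutes. Use packed cells, add early bleeds with b at 2 minutes, check that the decline is exponential, and supply raw frequencies alongside k.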